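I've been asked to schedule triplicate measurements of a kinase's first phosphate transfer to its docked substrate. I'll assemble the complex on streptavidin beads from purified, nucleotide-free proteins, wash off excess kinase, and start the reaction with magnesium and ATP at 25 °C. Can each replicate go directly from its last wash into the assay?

A separation just before a measurement makes me pause, since it can break delicate contacts and misrepresent the starting material. A chemically cross-linked complex can come apart on a native gel despite being intact in solution, possibly because the treatment weakens an interface.

For a kinase stalled between phosphorylations, the likely casualty is bound ADP. Washing it out would give ATP an artificially easy entry and hide any regulation of exchange.

But that ADP has to come from earlier catalysis. My proteins start without nucleotide and first meet ATP at time zero, so an empty pocket is exactly the state I mean to study. I'll book three independent assemblies and take each straight from wash to reaction, with no loading period.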